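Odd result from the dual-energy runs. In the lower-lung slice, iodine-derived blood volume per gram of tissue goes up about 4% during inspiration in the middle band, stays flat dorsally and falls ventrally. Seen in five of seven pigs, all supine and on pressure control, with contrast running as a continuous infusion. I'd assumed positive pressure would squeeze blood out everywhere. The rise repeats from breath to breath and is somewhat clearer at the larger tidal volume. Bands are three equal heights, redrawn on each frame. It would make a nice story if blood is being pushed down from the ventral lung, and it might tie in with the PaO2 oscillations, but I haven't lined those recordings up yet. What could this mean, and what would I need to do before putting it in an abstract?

It could be real redistribution, but I'd first suspect that you are comparing different tissue. The lower lung slides caudally through a fixed slice on inspiration, often most in the middle band. In pigs this tends to bring in denser lung from nearer the hila, which may also hold more blood. Redrawing the bands also moves their boundaries across a steep vertical gradient in blood volume. Either could give 4%, repeat every breath and grow with tidal volume.

Start by matching vessel branch points between phases, masking the large vessels and redefining the bands by equal tissue mass. The gradient towards the hila isn't always present, so check it in three adjacent slices acquired together during ventilation. Use blood volume per gram, since higher density alone wouldn't explain your rise. The stronger test is to register volumes from expiratory and inspiratory holds and compare tracked regions with your fixed slice, bearing in mind that holds alter the haemodynamics. If only the fixed slice shows the rise, motion is the likely explanation.

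Next, check the iodine signal. With a constant infusion, cyclic changes in venous return can alter blood iodine concentration, so normalise to a large pulmonary vessel, correct for accumulation and average across cardiac phases. Also run any precontrast frames through the same analysis, because apparent iodine that changes with inflation points to a decomposition error.

If the rise survives, your explanation is plausible. Positive pressure compresses capillaries most readily ventrally, where vascular pressure is lowest, while inflation can widen extra-alveolar vessels. Compare absolute iodine content in the tracked regions to see whether the ventral loss could cover the middle gain. Even then, a single slice can't show where the blood came from, and blood volume is not flow.

For the abstract, show all seven pigs, with the mean change and confidence interval calculated per animal, since five of seven alone could easily be chance. Leave out PaO2 until you have aligned the recordings to airway pressure and allowed for transit and sensor delay, and remember that any two ventilator-driven signals will correlate. A better test is whether their amplitudes track each other at the same tidal volume. If the deadline comes first, report a regional inspiratory change in iodine signal and state that tissue motion has not been excluded.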